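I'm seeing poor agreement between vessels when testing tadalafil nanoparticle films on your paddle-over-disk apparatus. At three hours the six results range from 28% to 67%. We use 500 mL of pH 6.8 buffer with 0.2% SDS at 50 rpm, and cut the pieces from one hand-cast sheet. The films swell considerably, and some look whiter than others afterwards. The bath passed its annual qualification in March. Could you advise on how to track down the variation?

My first suspect is variation across the hand-cast sheet, followed by how the swollen films sit on the disks. The bath is less likely. I would check in this order:

1. Weigh, measure and assay about ten pieces from mapped positions. If content or thickness varies, degas and mix the casting liquid, use an applicator on a levelled plate and discard the edges.
2. Watch for lifting, folding or trapped bubbles. Mount every piece with the same face up under identical mesh, deaerate before adding SDS, and confirm the 25 mm paddle clearance.
3. Examine white and clear pieces promptly under polarised light. Whitening may just be hydration, but more crystals in the slow pieces suggest recrystallisation. If your particles are amorphous and heavily loaded, they may dissolve faster than drug can escape the swollen gel, so it precipitates inside. In that case, try lower loading or a faster-disintegrating matrix. An inhibitor such as HPMC may not help if it forms a persistent gel.
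4. Measure tadalafil solubility in your medium. If 500 mL cannot dissolve three times the dose, try 900 mL or 0.5% SDS. Use sodium phosphate, since potassium precipitates SDS, and check filter recovery.

The quickest discriminator is to finish your next run by extracting each residual film and adding that amount to the drug released. Different totals point to content or sampling, while matching totals point to release differences.

If scatter persists, try 75 rpm. Should the same positions stay low with fresh pieces and swapped disks, ask us to check centring, wobble and vibration.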